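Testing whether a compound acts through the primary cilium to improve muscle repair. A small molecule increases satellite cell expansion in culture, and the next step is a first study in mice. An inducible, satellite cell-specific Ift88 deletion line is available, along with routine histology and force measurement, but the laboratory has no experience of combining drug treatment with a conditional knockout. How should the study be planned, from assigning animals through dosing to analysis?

Use a two-by-two design, with knockouts and controls each receiving compound or vehicle. The key test is the genotype-by-treatment interaction, since a cilium-dependent benefit should shrink or disappear in knockouts.

1. Pilot the compound in control mice first. Try vehicle and three doses in four or five mice each, checking tolerability, muscle exposure and satellite cell proliferation at day 5.
2. Choose Cre-positive Ift88 +/+ controls, ideally littermates. Cre-negative floxed littermates are easier to breed but leave driver effects uncontrolled. Keep Cre-positive flox/+ mice out of the control group, since losing one copy can reduce ciliation and regeneration, which could blunt the interaction.
3. Power for the interaction. Budget for roughly 12 to 15 mice per group, then refine this from your force variability. Randomize within genotype, sex and litter, and blind dosing and analysis.
4. Give everyone tamoxifen at 8 to 12 weeks old, typically 75 mg/kg intraperitoneally for five days. Allow two weeks for washout, and confirm deletion and cilia loss in separate mice.
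5. Injure one tibialis anterior with 50 µl of 1.2% barium chloride under anesthesia, with analgesia. The opposite leg provides an uninjured comparison.
6. Dose through the expansion phase, starting with days 1 to 5 unless the pilot suggests otherwise, because prolonged treatment could delay differentiation. If systemic exposure is poor, inject intramuscularly with matched vehicle injections.
7. Make tetanic force at day 14 the primary endpoint, supported by specific force and fiber area. Add a day 5 cohort for Pax7 and EdU counts, and day 28 if durability matters.
8. Fit genotype, treatment and their interaction, adjusting for sex and cohort, with the mouse as the unit. Report the interaction and its confidence interval, since significance in controls alone does not establish dependence.

Knockouts may regenerate too poorly to respond to anything, so test their cells in culture first, alongside a general mitogen such as FGF2. Losing the compound response while retaining the FGF2 response would make the mouse result much more convincing.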